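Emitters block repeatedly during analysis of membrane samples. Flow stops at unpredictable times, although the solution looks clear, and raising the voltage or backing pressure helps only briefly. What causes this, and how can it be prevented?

The likeliest cause is large vesicles or protein and lipid aggregates lodging in the tip. A solution can look clear while carrying enough of these to plug a micron-sized opening, and extra pressure only packs them tighter.

Spin the sample at 10,000 to 15,000 g for 10 minutes at 4 °C just before loading, take only the upper liquid, and try a two- to fourfold dilution. For vesicles, sonicate briefly on ice first and check that your protein stays in the supernatant. For solubilised proteins, keep detergent at about twice its critical micelle concentration in every buffer. Use a wider tip, around 2 to 5 µm (4 to 5 µm for vesicles), accepting somewhat more adduction.

Protein-dense, cell-derived vesicles tend to clump, so for these also try 5% (v/v) glycerol in the final ammonium acetate. Although normally removed before native MS, it stabilises membranes and can keep the spray running longer. The benefit may vary between membranes, so compare spray lifetime and peak width with and without it.

The next possibility is material drying at the opening. Keep the spray running at the lowest stable voltage, move the tip back from the heated inlet, and repeat the buffer exchange if salt or sucrose could remain. Bubbles can also mimic a blockage, so spin loaded emitters briefly.

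To tell these apart, examine a failed tip under a microscope. An internal plug suggests aggregates, an external crust suggests drying, and a gap in the liquid is a bubble. If buffer alone also blocks, suspect dust or glass fragments.

Clipping the tip often rescues a run. If blocking persists, clean up by size exclusion, try another detergent, or extrude vesicles through a 100 nm membrane.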